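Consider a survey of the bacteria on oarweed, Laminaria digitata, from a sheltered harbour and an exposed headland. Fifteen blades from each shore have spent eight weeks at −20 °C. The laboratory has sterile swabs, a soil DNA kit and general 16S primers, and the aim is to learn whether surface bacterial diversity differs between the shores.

A quick swab-based survey could understate diversity by spending its reads on the kelp itself. Swabbing damages host cells, releasing chloroplast DNA that the primers amplify, and bead beating can carry over more. Separate the bacteria before lysing anything.

Thaw the blades and cut 1.5–5 g into similar pieces, avoiding growth zones. Cover with sterile phosphate-buffered saline containing 1% detergent–enzyme biofilm remover, such as BFR Peroxyvir, since buffer alone detaches few cells. Shake for two hours at 25 °C and 180 rpm. Remove debris at 300 × g for 15 minutes, then spin the supernatant at 10,000 × g for 10 minutes at 4 °C.

Extract the pellet without beads, trying the QIAamp Fast DNA Stool kit first. In alginate-rich kelp, removing PCR inhibitors matters more than yield, and a barely measurable extract may sequence well. Sequence reagent blanks too.

Allow for up to roughly a tenth of reads being chloroplast. The evidence covers few species, so first check chloroplast fraction and reproducibility on triplicate pieces. Treat both shores identically, because recovery methods shift taxon abundances.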